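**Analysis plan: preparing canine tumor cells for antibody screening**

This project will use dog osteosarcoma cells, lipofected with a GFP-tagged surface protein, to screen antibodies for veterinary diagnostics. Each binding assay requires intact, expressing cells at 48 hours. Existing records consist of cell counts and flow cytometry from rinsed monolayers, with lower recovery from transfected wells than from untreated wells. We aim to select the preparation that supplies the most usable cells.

Cells missing after lipofection have often died by caspase-dependent apoptosis, which rinsing hides and ordinary medium does not prevent. Blocking caspases may therefore improve survival and expression frequency together. Triplicate wells will receive 100 µM Q-VD-OPh or equivalent DMSO from 20 minutes before complex addition through harvest. We will combine supernatant and adherent cells, then multiply the total count by the dye-excluding fraction and by the GFP-positive share of live cells. Because benefit in this canine line is unestablished, we will adopt the inhibitor only if that yield increases.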